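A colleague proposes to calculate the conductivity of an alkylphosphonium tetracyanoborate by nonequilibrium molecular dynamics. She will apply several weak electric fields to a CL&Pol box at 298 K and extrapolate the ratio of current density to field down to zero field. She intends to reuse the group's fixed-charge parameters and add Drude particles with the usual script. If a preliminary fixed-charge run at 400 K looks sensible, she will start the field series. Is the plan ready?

The field protocol is reasonable, but the inherited anion charges need attention first. If they come from the standard CHELPG fit, this polarizable liquid will have anions that tend to clump and ions that diffuse several times more slowly than they should. Driving the ions with a field probes the same faulty model. Her preliminary run offers no protection, because the hot nonpolarizable version gives credible trends with those very charges. Adding an ether cation as a ranking control would also miss the error.

Two amendments are needed. The main one is to assign atomic dipole moment corrected Hirshfeld (ADCH) charges to tetracyanoborate. The other is to make sure that the script reduces Lennard-Jones well depths for cation–anion contacts alone. Together these give density and diffusion consistent with experiment. Letting the reduction reach like-charged pairs in the ADCH model trades one error for another, with an underdense liquid and diffusion about tenfold too high.

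She should make both amendments, equilibrate again at zero field, and then launch the series.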